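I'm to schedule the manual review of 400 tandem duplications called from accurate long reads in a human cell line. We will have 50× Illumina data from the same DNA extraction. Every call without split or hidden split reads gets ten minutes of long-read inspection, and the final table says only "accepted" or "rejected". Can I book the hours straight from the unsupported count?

Drift between passages would be the obvious worry, but both datasets come from one extraction.

What makes me pause is that I'm counting absences after a process that recovers some sequences better than others. Something present and perfectly recognisable can go unseen that way. Here, many unsupported duplications will have distinctive junctions that were probably just sequenced poorly. If I labelled them all "junction matches reference", I'd greatly exaggerate repeat identity. Assigning a cause would require measuring both distinctiveness and error-free coverage on each assembled allele.

But does my schedule assign one? A poorly sequenced junction and an indistinguishable one join the same queue, get the same ten minutes, and are judged on long reads. The table has no column for why support is missing. So I'll take the count as it comes, divide by six, and book that many hours.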